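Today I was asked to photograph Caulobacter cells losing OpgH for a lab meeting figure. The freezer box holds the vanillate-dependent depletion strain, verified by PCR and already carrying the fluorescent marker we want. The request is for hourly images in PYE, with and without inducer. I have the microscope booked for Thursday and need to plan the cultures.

PYE gives trouble when an OpgH depletion strain is being built or given another construct, and for that I would use M2G with inducer. This strain already contains everything I need, so no transformation lies ahead and PYE is fine.

I will grow it at 30°C with 0.5 mM vanillate, wash the cells and split them into PYE with and without inducer. The induced half should keep its normal shape. The other should bulge near the stalked pole after around five hours, so I will image for seven.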